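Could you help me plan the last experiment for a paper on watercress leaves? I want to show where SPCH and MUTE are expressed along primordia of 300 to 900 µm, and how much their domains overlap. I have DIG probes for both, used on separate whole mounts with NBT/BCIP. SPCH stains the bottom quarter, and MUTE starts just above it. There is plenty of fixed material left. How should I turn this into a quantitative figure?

The usual approach is to measure the purple zones, but this stain can overlook scattered SPCH cells beyond the strong basal signal. SPCH then looks too restricted and its overlap with MUTE too small. The change that matters most is to use amplified fluorescence, even with each gene on separate samples.

1. Hybridize a dozen or more primordia per DIG probe, alongside sense controls.
2. Perform the stringency washes, quench endogenous peroxidase with hydrogen peroxide, and block.
3. Add mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, with washes after both.
4. Develop with Alexa Fluor 488 tyramide. Tune antibodies and timing from the kit's recommendations to keep the controls blank.
5. To show both transcripts within one cell, also hybridize a set with DIG-SPCH and FITC-MUTE together. After the first development, inactivate the peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. A control lacking the anti-rabbit conjugate tests inactivation. Swap labels before believing a negative, since FITC probes can fail where DIG works.
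6. Leave samples for two days in 1% Calcofluor White in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v).
7. Mount in ClearSee and acquire base-to-tip confocal stacks, one channel at a time.
8. Score clustered dots inside cell outlines, checking orthogonal views for epidermal position. Double-positive cells may number only a handful per primordium.
9. Plot each cell's distance from the base, as a fraction of primordium length, against primordium length. Repeat without any nondividing petiole. The range occupied by both genes is their regional overlap.

Your original pattern may hold up, as the evidence for missed SPCH domains is qualitative and rests on one species. Compare the upper blade under both methods at matching sizes to find out.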